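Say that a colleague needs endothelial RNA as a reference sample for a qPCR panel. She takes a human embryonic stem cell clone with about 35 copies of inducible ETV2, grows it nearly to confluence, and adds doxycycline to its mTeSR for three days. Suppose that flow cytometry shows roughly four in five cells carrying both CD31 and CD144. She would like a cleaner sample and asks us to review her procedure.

Most people would reach for a sorter, which adds handling and loses cells. She should change the induction medium instead, since plain DMEM/F12 gives over 95% double-positive cells from high-copy clones without sorting. She should seed 2 million cells per six-well well in mTeSR with Y-27632, rinse the next day, and feed daily for 72 hours with plain DMEM/F12 containing 1 µg/mL doxycycline. Insulin lowers purity, and Advanced DMEM/F12 contains it, so that is no substitute. Cell numbers will fall, so she should expand the harvest for two days before extracting RNA.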